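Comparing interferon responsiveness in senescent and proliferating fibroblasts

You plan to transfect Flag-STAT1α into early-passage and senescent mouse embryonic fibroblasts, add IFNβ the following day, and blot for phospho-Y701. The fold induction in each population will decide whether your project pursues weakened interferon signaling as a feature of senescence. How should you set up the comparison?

Make the main comparison on endogenous STAT1 in untransfected cells, with and without one hour of IFNβ. Blot total STAT1 too, because less protein also means less phospho-Y701.

Overexpressed STAT1 can be phosphorylated without added interferon, even in cells lacking the receptor subunit IFNAR1. That can shrink fold induction and make an impaired population look normal. The evidence is limited to unquantified blots in one mouse fibroblast setting, and STAT1-GFP reports properly in some human lines, for reasons still unknown.

If you need the construct, first blot untransfected, control-plasmid and STAT1-transfected cells, each with and without IFNβ. Include a matching IFNAR1-knockout set, where a resting band unique to STAT1 transfection identifies receptor-independent background. Require a low resting signal and clear induction in the proliferating cells. If you get the reverse, titrate the plasmid toward endogenous expression.

Is less plasmid sure to fix it? No. That remedy is unproven, so repeat the check. Keep the construct if it passes, and otherwise decide the project's direction from endogenous STAT1 alone.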